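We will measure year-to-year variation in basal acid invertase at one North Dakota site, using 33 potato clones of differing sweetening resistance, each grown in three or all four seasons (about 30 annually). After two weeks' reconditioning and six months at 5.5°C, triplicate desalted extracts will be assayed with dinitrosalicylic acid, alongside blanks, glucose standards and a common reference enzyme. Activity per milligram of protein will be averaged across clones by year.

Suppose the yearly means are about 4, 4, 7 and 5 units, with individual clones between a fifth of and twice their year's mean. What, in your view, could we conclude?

Your changing roster of clones could move the yearly means, but the overlap limits how far. With about 30 of 33 present, omitting three clones at twice the mean lowers it by roughly 10%, while omitting three at a fifth raises it by roughly 8%. Even opposite extremes give only about a 1.2-fold difference between years. That could account for much of 4 versus 5, but not the 1.75-fold step from 4 to 7.

Handling deserves a thought because basal activity is what remains with the tuber's invertase inhibitor present. Foaming or vigorous mixing can inactivate that inhibitor and raise activity, which your reference enzyme would not reveal. Desalting retains both proteins, however, and occasional rough handling would mainly scatter the replicates. To create the high year, extraction would have to be systematically harsher that season, and nothing you describe suggests this.

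Dinitrosalicylic acid also responds to the glucose and fructose accumulated at 5.5°C, so a sweeter crop could masquerade as a more active one. Desalting removes most of those sugars, and extract and substrate blanks cover the remainder and any nonenzymatic sucrose hydrolysis. The glucose standards and reference enzyme would expose assay drift well below 75%.

You could conclude that mean basal invertase activity per milligram of protein, after this storage regime, varies between years at your site, with the third year about 75% above the first two. The fourth year's smaller rise is less secure. Fitting clone and year together, or comparing just the clones grown in all four seasons, will sharpen those estimates and should preserve the peak. The roughly tenfold spread among clones within a year is considerably larger than the shift between years. These means alone do not identify which seasonal factor was responsible or show whether clones kept their rankings.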